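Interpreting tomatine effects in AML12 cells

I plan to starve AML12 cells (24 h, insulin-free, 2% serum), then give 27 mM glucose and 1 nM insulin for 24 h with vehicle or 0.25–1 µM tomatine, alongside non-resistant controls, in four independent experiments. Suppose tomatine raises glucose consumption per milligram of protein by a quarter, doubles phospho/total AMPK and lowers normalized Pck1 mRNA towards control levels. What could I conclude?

The first alternative I would weigh is injury. Tomatine binds membrane cholesterol, and stressed cells can activate AMPK and burn more glucose, while cell loss can inflate values per milligram of protein. Producing your increase through the denominator alone would take about 20% less protein, which your own assay would reveal. Overt membrane damage is more typical of concentrations above yours, so I doubt it explains the pattern. Low serum narrows the margin at 1 µM, but unchanged protein per well and LDH release, particularly with effects at the lower doses, would put this to rest.

The other limit is that AMPK activation can increase glucose use and suppress Pck1 without repairing insulin signalling. That affects the mechanism you can claim, while leaving the metabolic result intact.

Provided your vehicle-treated model shows lower consumption and higher Pck1 than the non-resistant controls, you could conclude that tomatine partly corrects glucose handling in these cells, alongside AMPK activation and reduced expression of a gluconeogenic gene. AMPK is a plausible mediator, but showing dependence needs AMPKα1/α2 knockdown. Claiming restored insulin sensitivity needs an acute insulin challenge with phospho-Akt, and claiming reduced gluconeogenesis needs a glucose output assay from lactate and pyruvate.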